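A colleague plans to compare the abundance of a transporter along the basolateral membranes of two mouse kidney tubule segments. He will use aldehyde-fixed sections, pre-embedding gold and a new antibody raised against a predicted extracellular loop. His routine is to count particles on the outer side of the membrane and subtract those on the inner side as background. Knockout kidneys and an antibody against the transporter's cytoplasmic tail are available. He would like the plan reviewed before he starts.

Most people would begin as he does, by reading the labeled side off the immunogen's position. That prediction can fail. The Kv4.2 antibody K57/1 was raised against a predicted extracellular loop, yet it specifically labels the cytoplasmic side in aldehyde-fixed intercalated neurons of rat and mouse amygdala. Applied there, his subtraction would treat the real signal as noise.

It is unproven that other antibodies share this behavior, and his may well label the outside. With a new reagent, however, the place to start is a permeabilized immunogold pilot in which each side gets its own count. He should include knockout kidney and stain neighboring wild-type sections with the tail antibody.

Should gold line the inner side, he needs to ask whether it is lost in the knockout and whether it reproduces the tail antibody's distribution. If both answers are yes, it is specific, and he should confirm its side on freeze-fracture replicas.

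I recommend dropping the subtraction, estimating background from the knockout, and comparing the segments on the side that the pilot validates.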